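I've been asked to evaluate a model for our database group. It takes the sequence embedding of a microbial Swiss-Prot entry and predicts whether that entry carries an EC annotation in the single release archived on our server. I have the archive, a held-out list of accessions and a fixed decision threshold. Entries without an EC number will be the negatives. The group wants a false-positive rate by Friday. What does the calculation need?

Negatives defined by an empty field make me pause. They cause trouble when the empty field stands in for "this protein doesn't catalyse anything". Even among well-annotated microbial Swiss-Prot entries without EC or catalytic-activity annotations, only about three in five have support for a noncatalytic role, and some have current annotations pointing to catalysis. For a claim about true nonenzymes, I would grade the negatives by that evidence and compare predictions across the grades.

But this model's target is whether an EC annotation is present in one archived release. I can read the right answer directly from the file. If the model flags an entry that has no EC number there, it is wrong by definition. That holds even if the protein is a perfectly good hydrolase or gains a number next year, so grading couldn't change a single label.

I'll apply the fixed threshold, count the flagged held-out entries without an EC number, and divide by all held-out entries without one. That goes out on Friday as the false-positive rate for EC annotation, with the release named.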